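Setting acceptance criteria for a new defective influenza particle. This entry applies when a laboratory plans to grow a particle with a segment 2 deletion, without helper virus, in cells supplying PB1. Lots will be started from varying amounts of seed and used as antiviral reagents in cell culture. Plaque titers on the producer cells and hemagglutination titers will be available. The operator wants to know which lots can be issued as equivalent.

The usual practice is to match lots by titer, but equal titers can conceal unequal potency. DI244, a segment 1 deletion grown in PB2-supplying MDCK cells, titers normally when produced at 0.0001 plaque-forming units per cell, yet suppresses over tenfold less than at 0.01. That is established against one strain in culture. Whether your deletion behaves likewise needs testing.

1. Produce at 0.1, 0.01, 0.001 and 0.0001, harvesting each at peak plaque titer.
2. Apply 125 μL per million non-complementing cells, with a medium-only control.
3. Challenge with standard virus at multiplicity 0.01. A heavy challenge hides differences.
4. Plaque the 24-hour output on non-complementing cells, and adopt the strongest suppressor. Do not rank by DI RNA alone.

Compare existing low-multiplicity lots with a strongly suppressing 0.01 lot at equal plaque titer, in replicate. If neither suppresses well, neither is cleared. Replace any lot that is weaker beyond assay variation. If both suppress strongly and equally, with virus still countable, match them by titer until the seed or process changes.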